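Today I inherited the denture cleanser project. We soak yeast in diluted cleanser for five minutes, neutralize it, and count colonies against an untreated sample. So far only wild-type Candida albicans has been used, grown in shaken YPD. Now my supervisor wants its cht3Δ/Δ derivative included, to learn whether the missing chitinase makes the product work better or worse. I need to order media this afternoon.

A colony only tells me that something in a particle survived. In shaken YPD the mutant grows as attached groups, and a group still yields a colony when all but one of its cells are dead. I could end up reporting tolerance that isn't there. Growing it longer, or at 37°C, won't free the cells.

What I need to order is the makings of Winge agar: 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v. On this poor solid medium at 30°C, the mutant appears to separate normally. Both strains will get 24 hours on one plate and 14 hours on a fresh one, then be collected directly, washed and suspended in PBS. I must cross the broth step off our worksheet. Liquid Winge is no shortcut, since it can induce filaments.

The evidence for separation is slim, so before adding cleanser I'll count cell bodies in a few hundred particles of each strain. I want matching averages, with mostly singles and budding pairs, and a YPD-grown mutant will show me what failure looks like. Any survival difference will be reported as applying to 14-hour plate-grown cells.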